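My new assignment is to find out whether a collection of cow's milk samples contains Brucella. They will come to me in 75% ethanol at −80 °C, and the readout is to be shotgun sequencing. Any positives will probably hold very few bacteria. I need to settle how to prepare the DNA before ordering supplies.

My instinct is to extract everything so that I lose nothing. But sequencing samples DNA in proportion to its abundance, and the cow's could crowd my target out entirely.

Could I lyse the animal cells and digest their DNA first? I am tempted to say that ethanol will have opened the bacteria as well, but that assumption would cost me a usable method. B. abortus remains detectable after this storage and HostZERO depletion, at just a few tens of cells per mL. I can rely on that for detection, although it tells me little about the fraction recovered.

I will keep the tubes appropriately contained until inactivation. From each, I need a 16,000 × g pellet representing 1 mL of milk, resuspended in 200 µL of PBS. Then comes the kit protocol, with the bead mill precooled and run at 50 Hz for 3 minutes.

Brucella-free milk and reagent blanks go on the sequencer too, as users find that kit DNA can imitate a rise in Pseudomonadaceae. I am ordering HostZERO.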